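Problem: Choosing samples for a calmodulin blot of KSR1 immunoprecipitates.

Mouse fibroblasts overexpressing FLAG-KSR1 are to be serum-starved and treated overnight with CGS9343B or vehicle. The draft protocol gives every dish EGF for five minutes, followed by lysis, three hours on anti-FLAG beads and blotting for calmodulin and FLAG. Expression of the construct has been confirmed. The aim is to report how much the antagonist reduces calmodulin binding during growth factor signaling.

EGF itself releases calmodulin from KSR1 within about a minute. CGS9343B can block that release without changing resting binding, so the treated lane may hold more calmodulin than the vehicle lane. The difference can survive hours on beads. With only stimulated dishes, you cannot tell blocked release from stronger resting binding.

1. Compare 1 mM calcium with 1 mM EGTA in the lysis and wash buffers. Chelation abolishes this interaction and would conceal any drug effect, so continue with calcium.
2. Establish what EGF does alone. Harvest at 0, 1, 5 and 10 minutes after adding 100 ng/ml, and select a time when the change is complete.
3. Prepare four conditions: resting vehicle, stimulated vehicle, resting drug and stimulated drug. Use 40 μM antagonist for 16 hours and perform at least three independent experiments. Adding the resting dishes is the most important correction.
4. Divide calmodulin signal by precipitated KSR1 signal to obtain R, with resting vehicle scaled to 1. Calculate R(stimulated) − R(resting) for each treatment and compare the two. About −1 means complete release. About 0, with resting binding intact, means release was fully blocked.
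5. Verify that pretreatment has not altered viability, protein abundance or resting MEK and ERK binding. Check EGF receptor activation, since an upstream block could also preserve the complex.
6. Assess KSR1 location and ERK activation by fractionation or imaging. Membrane recruitment and signaling can be lost while cytoplasmic ERK still responds, so extra complex may accompany weaker signaling.

Retention does not prove that the drug stabilizes the complex directly or that calmodulin holds KSR1 in the cytosol. The evidence is limited to one antagonist and one overexpressing line, and the ERK effect may be absent at normal KSR1 levels. Check an unrelated antagonist and endogenous protein. Do not expect this pattern if your stimulus builds the complex or your drug disrupts it at rest.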